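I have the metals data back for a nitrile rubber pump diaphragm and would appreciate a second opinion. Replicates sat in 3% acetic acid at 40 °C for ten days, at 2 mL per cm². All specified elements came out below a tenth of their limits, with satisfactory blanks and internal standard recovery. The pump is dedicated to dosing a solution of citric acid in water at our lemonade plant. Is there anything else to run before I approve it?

A hurried approval reading "for all foods" would overstate these data, but your intended use is covered. Acid results can mislead when rubber will meet dairy products or alcohol, because 50% ethanol may extract much more lead or nickel. Such parts need both liquids, with the higher value deciding for each metal.

Your diaphragm handles only aqueous citric acid, which the simulant you chose represents, so no ethanol run is needed. Record the results against their limits and approve its metal release for acidic, aqueous service.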